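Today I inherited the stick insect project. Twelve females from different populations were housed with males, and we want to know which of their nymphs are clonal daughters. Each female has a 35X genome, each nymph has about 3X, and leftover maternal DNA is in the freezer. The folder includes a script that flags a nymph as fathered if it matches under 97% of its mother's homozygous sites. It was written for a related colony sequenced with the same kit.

What would a perfect copy of each female score at 3X? Nothing in this folder tells me. Some genotypes mismatch themselves enough to imitate a father's contribution, and sharing a kit does not exclude that. I don't know whether these insects do, so I need to measure it.

I will make three fresh libraries per female and run them at 3X alongside nymph libraries, including known clonal and sexual offspring. Thinning the deep reads would miss variation between preparations.

For each library, I will calculate percentage match separately at maternal homozygous and heterozygous sites, requiring at least 50 well-supported SNPs of each kind. Then I will plot the replicates by female. Females that agree can share fifth-percentile cutoffs, adjusted for depth where needed, while any low group gets its own. Known clones will show how much extra allowance the heterozygous cutoff needs.

If a female's own DNA scored 88%, nymphs near 88% would offer no evidence of a father. Any brood that fails the script wholesale stays unclassified until its mother's replicates are back.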